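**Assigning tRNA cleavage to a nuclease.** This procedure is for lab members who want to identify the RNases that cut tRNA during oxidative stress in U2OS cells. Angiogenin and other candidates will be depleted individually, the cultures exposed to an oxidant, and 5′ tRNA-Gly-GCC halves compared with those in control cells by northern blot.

1. Start with 100 µM menadione for two hours. In U2OS, peroxide alone leaves little signal for knockdowns to reduce, and arsenite-induced cleavage resists N-acetylcysteine.
2. Include menadione plus 5 mM N-acetylcysteine, which prevents the cutting.
3. Check vehicle and all three stressors, with and without N-acetylcysteine, because results aren't uniform between labs. Record viability.
4. Require inhibition by a non-thiol antioxidant (never ascorbate) before attributing cleavage to oxidation, since N-acetylcysteine might consume menadione.
5. When viable cells confirm the pattern, screen the knockdowns with menadione.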